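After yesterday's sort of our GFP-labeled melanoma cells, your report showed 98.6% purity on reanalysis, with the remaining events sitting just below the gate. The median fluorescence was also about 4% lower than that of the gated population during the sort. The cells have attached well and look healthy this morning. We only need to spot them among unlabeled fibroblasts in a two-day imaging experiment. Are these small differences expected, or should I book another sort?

Those differences are expected, and you don't need another sort. A purity of 98.6% is very good, and events just below the gate are almost certainly GFP-positive cells that were near the boundary and read slightly lower the second time. A 4% drop in the median is also routine, reflecting measurement variation and possibly slight bleaching or the change of buffer. Neither will affect your ability to spot the cells over two days.

Go ahead with the coculture. Set the exposure so that the dimmer melanoma cells are clearly visible, and include a fibroblast-only well to show the autofluorescence background. If you're doing a time lapse, keep the excitation as low as practical to limit phototoxicity.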